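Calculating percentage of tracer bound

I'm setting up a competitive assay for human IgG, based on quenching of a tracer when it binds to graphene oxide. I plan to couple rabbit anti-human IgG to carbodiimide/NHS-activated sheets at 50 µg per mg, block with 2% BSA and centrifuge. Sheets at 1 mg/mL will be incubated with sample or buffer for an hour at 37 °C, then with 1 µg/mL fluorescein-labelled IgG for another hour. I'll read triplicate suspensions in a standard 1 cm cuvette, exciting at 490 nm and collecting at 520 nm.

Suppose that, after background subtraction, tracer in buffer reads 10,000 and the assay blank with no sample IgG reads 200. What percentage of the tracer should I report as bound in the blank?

Let's write down the tempting calculation: 1 − 200/10,000 = 98%. To call that binding, we need bound tracer to be dark and free tracer to be just as bright in the suspension as in buffer.

Now look at the light path. Graphene oxide absorbs and scatters at both 490 and 520 nm, and at 1 mg/mL it is a dark brown suspension. In a standard right-angle reading, excitation light crosses about half a centimetre going in, and emission crosses about half a centimetre coming out. The fraction of signal surviving is roughly 10^(−(A490 + A520)/2), using absorbances for a 1 cm path.

How much absorbance would we need to explain the entire fiftyfold drop with nothing bound? Only about 1.7 at each wavelength. As a rough estimate, this suspension will have an absorbance of several units, depending on oxidation and dispersion. Even a twofold dilution on adding the other reagents would leave severe attenuation. Background subtraction can't fix that, because it removes added signal without restoring lost light. We could therefore read 200 with much of the tracer bound or with almost none bound.

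So we shouldn't report 98%, or any percentage bound, from these readings. We have a 98% loss of detected fluorescence, which the inner filter effect alone could explain, and the attenuation is too strong for a reliable absorbance correction.

To measure binding, we'd pellet the sheets, confirm that the supernatant is optically clear, and compare its fluorescence with tracer processed identically without sheets. The bound fraction is then 1 − (supernatant/control). Sheets carrying nonimmune rabbit IgG and the same BSA block, or competition with excess unlabelled human IgG, would show how much is nonspecific. To keep a direct quenching assay, we'd reduce the sheets until absorbance is around 0.1 or less, roughly tens of µg/mL at most, and retitrate the tracer.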